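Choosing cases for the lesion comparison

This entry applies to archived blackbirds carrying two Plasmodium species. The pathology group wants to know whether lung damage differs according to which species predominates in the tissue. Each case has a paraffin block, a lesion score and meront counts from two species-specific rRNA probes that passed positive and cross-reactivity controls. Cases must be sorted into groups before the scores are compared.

A specific probe can still miss meronts in co-infected tissue, so grouping birds by the larger count can link lesions to the wrong species.

1. Stain consecutive sections with the first species probe, a genus probe and the second species probe. Include every bird, because losses are inconsistent.

2. Count meronts per unit area in matching regions, giving A, G and B respectively. Exclude blood stages, which are not tissue burden.

3. Repeat some genus sections to gauge sampling variation.

4. If A + B matches G, use A/(A + B). A clear excess calls for checking cross-hybridization and genus staining.

5. Record any shortfall, 1 − (A + B)/G, as unassigned. Bound the first species' share between A/G and 1 − B/G, since those meronts could belong to either.

6. Group a bird only when one species' share, or its lower bound, clearly exceeds half. List the others as unresolved, so readers see what the comparison omits.

These bounds are unvalidated and assume equal genus-probe detection and no third species. Check genus labelling against haematoxylin and eosin sections from single infections.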